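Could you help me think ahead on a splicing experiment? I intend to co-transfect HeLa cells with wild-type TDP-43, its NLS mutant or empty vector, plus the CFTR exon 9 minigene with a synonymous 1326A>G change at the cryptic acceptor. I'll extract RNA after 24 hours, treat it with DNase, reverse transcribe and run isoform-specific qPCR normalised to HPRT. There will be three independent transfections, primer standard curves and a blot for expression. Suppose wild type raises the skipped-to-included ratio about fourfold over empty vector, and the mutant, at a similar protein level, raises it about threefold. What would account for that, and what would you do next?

Let's start with what this reporter relies on. TDP-43 must reach the nucleus and bind the UG repeats upstream of exon 9, promoting skipping. Could 1326A>G disturb that? Even a synonymous change can alter an exonic enhancer and shift baseline inclusion, but this one lies well inside the exon and leaves the repeats intact. Every condition gets the same reporter, and the fourfold wild-type response shows that it works. It is unlikely to favour the mutant.

The assay suits comparisons of nuclear proteins, where total expression stands in for the amount available for splicing. Our mutant breaks that link, but it needn't be excluded from the nucleus. At about 43 kDa, TDP-43 can diffuse through pores, associate with endogenous TDP-43 and be retained by nuclear RNA. With overexpression, even a minority in the nucleus could rival the endogenous pool. If the reporter is approaching saturation, a severalfold difference in nuclear protein could easily become fourfold versus threefold.

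So the likeliest explanation is real activity from mutant protein that still reaches the nucleus with its RNA-binding domains intact. We shouldn't read it as 75% of normal import. Next we would measure nuclear levels by immunofluorescence and titrate both plasmids downward at constant total DNA, plotting skipping against nuclear protein. We expect the gap to widen at low doses, with both constructs falling on roughly the same curve. Adding F147L/F149L to the NLS mutant should abolish the increase, confirming that it requires the mutant's own RNA binding.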